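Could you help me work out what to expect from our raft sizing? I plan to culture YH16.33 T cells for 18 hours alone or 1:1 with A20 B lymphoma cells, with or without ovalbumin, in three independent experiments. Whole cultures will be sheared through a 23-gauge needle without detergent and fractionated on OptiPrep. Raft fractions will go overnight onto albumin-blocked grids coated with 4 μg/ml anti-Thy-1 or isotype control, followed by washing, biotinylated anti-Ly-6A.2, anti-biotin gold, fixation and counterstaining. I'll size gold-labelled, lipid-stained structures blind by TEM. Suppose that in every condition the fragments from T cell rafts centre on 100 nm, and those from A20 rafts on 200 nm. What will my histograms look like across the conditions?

Both kinds of raft will float in OptiPrep, so the histogram depends on which are captured and labelled. A20 fragments could add a 200 nm peak, but these B cells lack Thy-1, and their BALB/c origin means they also lack the Ly-6A.2 allele. They would have to stick to a blocked grid, survive washing and acquire gold nonspecifically in numbers approaching those of specifically captured fragments. That is unlikely, and binding through A20 Fc receptors would also show on the isotype grids.

Membrane transfer during culture or resealing during shearing might create hybrids, but without detergent-driven merging these should be a small minority.

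Albumin can extract some lipid, and overnight adsorption, fixation and drying can flatten or shrink fragments. These steps are shared across conditions and should shift diameters only modestly.

All four conditions should therefore give essentially overlapping histograms with one peak near 100 nm, regardless of A20 cells or ovalbumin. There should be no substantial 200 nm peak or drift towards 150 nm. Co-cultures may give fewer labelled structures if equal total cell numbers are processed, so the histograms are best compared as proportions.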